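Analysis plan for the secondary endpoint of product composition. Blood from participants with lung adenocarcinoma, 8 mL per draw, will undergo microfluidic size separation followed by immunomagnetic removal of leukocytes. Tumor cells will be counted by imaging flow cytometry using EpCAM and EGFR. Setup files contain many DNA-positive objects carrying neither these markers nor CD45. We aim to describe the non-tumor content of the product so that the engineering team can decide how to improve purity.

Bare nuclei will be scored explicitly because they may form about half the background, well above erythroblasts. They sort with cells but lack surface antigens, so a lineage-only panel would miss them.

We will add fluorescent concanavalin A, which labels the nuclear envelope, to DRAQ5, tumor markers, CD45/CD16, glycophorin A and CD41. Because it also binds cell surfaces, its cutoff will be established with intact cells and isolated nuclei.

Tumor-marker-negative, DNA-positive events will be assigned when exactly one class stain is positive: concanavalin A for bare nuclei, CD45/CD16 for leukocytes, glycophorin A for erythroblasts, or continuous CD41 with matching morphology for megakaryocytes. Punctate CD41 will be ignored. Other patterns will remain unclassified and may include tumor cells.

Counts will be expressed per milliliter drawn and as shares of total background. Brightfield review will confirm that scored nuclei lack cytoplasm. Coverage far below 90% will trigger a staining and threshold review. Since the expected proportions rest on limited evidence, we will measure our own, including in identically processed healthy blood. We will not infer the nuclei's origin.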